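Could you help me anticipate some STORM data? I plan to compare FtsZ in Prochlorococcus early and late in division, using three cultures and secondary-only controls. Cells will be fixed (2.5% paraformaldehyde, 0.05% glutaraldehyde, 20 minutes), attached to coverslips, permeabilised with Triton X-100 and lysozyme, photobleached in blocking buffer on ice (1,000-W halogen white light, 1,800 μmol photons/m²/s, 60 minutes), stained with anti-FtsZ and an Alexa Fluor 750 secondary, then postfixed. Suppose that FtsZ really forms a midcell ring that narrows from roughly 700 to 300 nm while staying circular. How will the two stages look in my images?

The step I would think twice about is the hour of intense light, since any damage to the filaments would be recorded as if it were their real shape. By then, however, the cells are fixed and FtsZ is crosslinked in place, so it cannot disassemble in response to stress. The ice limits heating, provided it is kept topped up. Light absorbed by the pigments can oxidise nearby amino acids and might cost you some antibody binding, but that would thin out the labelling. To change your comparison, it would have to move crosslinked protein by hundreds of nanometres, which is very unlikely. The bleaching also helps you, because chlorophyll fluorescence would otherwise obscure single molecules.

Your resolution should be roughly 30–50 nm, and the two antibodies will place each dye roughly 10–20 nm from its target. Both are small beside a 400 nm change in diameter, so even the late ring should have a resolvable opening. Incomplete labelling and the natural clustering of FtsZ will probably make the outlines beaded, while the secondary-only controls should show just sparse background.

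The view will depend on how each cell lies. A ring facing the objective appears as a circle, a tilted one as an ellipse, and an edge-on one as a band, often brighter at its ends, or as two spots in a thin optical section. Many dividing cells will lie on their sides, so measure the band's length or the ellipse's long axis, or use 3D STORM and rotate the reconstruction.

**Early cells should show a midcell ring about 700 nm across, and late cells a clearly smaller ring about 300 nm across at the constriction.** Both will be circular when viewed face-on, and will appear as a long and a short band, respectively, when viewed from the side.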